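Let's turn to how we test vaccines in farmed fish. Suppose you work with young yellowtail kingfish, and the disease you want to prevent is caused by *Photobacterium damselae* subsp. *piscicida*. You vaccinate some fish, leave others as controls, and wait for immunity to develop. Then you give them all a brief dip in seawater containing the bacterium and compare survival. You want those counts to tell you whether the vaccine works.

Read them hastily and you could discard a good vaccine, because most controls survive too. Unbroken skin seems to block entry, so even 10⁷ CFU/mL kills few fish, unpredictably. Instead, with ethical approval, anesthetize every fish and make a 1–2 mm tail cut before dipping. Now mortality should track dose. The evidence is thin, so confirm that in a pilot, aiming to lose 60–80% of controls. House your marked groups together, since uninjured fish seldom catch this from tankmates. And remember that you may miss protection in the skin you bypassed.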